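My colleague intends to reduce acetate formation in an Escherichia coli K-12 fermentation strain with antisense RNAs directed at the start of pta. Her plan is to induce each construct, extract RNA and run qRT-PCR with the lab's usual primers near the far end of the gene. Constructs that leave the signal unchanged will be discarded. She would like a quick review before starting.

She risks discarding working constructs. In Staphylococcus epidermidis, stem-ended antisense can nearly abolish signal where it binds while distant signals hold. Labs disagree on this, and her E. coli needs its own check.

Her lead assay should have one primer within the targeted region and one beyond, which avoids amplifying antisense or plasmid. She should run both pairs on induced RNA, uninduced RNA and a 1:1 blend made before reverse transcription.

If the blend falls well short of the linear average, or neither signal drops, she should measure enzyme activity. Otherwise, matching drops justify her usual primers, while a boundary-only drop means keeping the construct and both assays.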